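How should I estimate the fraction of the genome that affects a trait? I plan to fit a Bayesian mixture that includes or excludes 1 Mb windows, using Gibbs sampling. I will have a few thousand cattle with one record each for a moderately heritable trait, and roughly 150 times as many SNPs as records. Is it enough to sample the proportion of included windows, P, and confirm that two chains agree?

Chains can agree on a badly inflated value. At your ratio, with simulated cattle traits whose common causal variants occupy a tenth of windows, a model with one effect variance includes almost all windows. The likeliest reason is that the extras soak up residual noise. Giving each window its own variance lets the model silence windows without excluding them, so P barely leaves its start, even with fewer markers.

Test against a known answer. Simulate a few traits with a chosen P, using your genotypes and record count. Make an evenly spaced subset with about a dozen SNPs per record. Fit the common-variance model to both panels, starting at 0.04 and 0.4. Within an included window of m SNPs, set each SNP's inclusion probability to min(1, k/m), using k = 10 for the subset and k = 2 for the dense panel.

If the dense panel recovers P, estimate it directly. If only the subset does, your best opening move is to fix its estimate in the dense run, comparing this with a true-P run on the simulated traits. If neither does, report results under several assumed values.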